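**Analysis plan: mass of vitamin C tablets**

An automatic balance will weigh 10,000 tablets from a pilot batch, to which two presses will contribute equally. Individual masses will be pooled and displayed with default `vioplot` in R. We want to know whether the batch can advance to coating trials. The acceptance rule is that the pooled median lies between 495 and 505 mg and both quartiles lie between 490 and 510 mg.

The customary default `vioplot` has a weakness when peaks are being counted, since equal Gaussian groups roughly 2.5 within-group standard deviations apart appear as one bulge. A claim about modes would therefore require a dip test and another plot. Acceptance here rests entirely on the median and quartiles, which the inner box shows correctly even if the presses differ.

We will accordingly run `vioplot(mass)` unchanged and mark the limits with `abline(h = c(490, 495, 505, 510))`. The batch will advance if the median dot and both box ends meet their limits, and will otherwise be held.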